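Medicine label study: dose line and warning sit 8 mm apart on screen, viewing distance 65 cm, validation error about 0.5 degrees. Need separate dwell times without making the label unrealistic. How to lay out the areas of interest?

Use two wide areas that meet midway between the lines and extend outwards, but expect some misassignment. At 65 cm, 8 mm is 0.7 degrees and your error is about 5.7 mm. If that spacing is centre to centre, each line is only 4 mm from the boundary, so layout alone won't give clean separate dwell times.

1. Gain separation first. I'd enlarge the whole label two to two and a half times, preserving its proportions and putting the lines 16 to 20 mm apart. Moving to 55 cm only gets you to about 0.8 degrees.

2. Make the areas equal in height, without overlap. Pad the outer edges by about 10 mm where neighbouring text allows, and fix them before looking at condition differences.

3. Place the lines near the screen centre and use a chin rest. Validate at the positions of the two lines, aiming for vertical error of 0.3 degrees or less, since that is the direction that matters.

4. Show a fixation dot before and after each label to measure and correct drift. Keep it near the label but off both lines, so it doesn't give either a head start.

5. Assign whole fixations rather than raw samples, then repeat the analysis with the boundary moved 2 to 3 mm up and down. Report whether the conclusion holds.

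6. Pilot with five or so people told to read only the dose, then only the warning. This measures misassignment directly, and about 90% of dwell landing on the correct line is a reasonable target.

If actual print size matters, as in a legibility study, keep it life size and look for a real label format with other content between the dose and warning. If both size and layout are fixed, use a more accurate, head-stabilised tracker, or make combined dwell your primary measure and treat the split as exploratory. A recall question on each line will then help show which was taken in.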